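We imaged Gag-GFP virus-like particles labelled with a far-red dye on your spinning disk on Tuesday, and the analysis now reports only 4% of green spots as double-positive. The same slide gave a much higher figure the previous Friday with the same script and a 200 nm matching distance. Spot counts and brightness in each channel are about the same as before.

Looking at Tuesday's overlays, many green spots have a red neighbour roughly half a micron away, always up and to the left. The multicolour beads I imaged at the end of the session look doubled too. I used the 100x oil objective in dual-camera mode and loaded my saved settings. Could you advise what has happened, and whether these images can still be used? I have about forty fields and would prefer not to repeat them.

The two cameras were almost certainly out of register on Tuesday, and your images should be usable. The doubled beads show that the offset comes from the instrument, and a 500 nm shift puts true pairs well outside your 200 nm matching distance. A camera or the splitting dichroic probably moved, which loading saved settings wouldn't correct. Those settings may also have restored an outdated alignment.

Use Tuesday's bead images as your calibration. Locate the bead centres in both channels, pair them with a generous radius of about 1 µm, and fit an affine transform, which handles rotation and magnification as well as shift. Aim for a few dozen beads across the field, with the same crop and binning as your data. Apply the transform to the far-red spot coordinates in all forty fields, then rerun the matching at 200 nm. Alternatively, Fiji's descriptor-based registration plugin can calculate the transform and reapply it to copies of the images.

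Check the correction on beads left out of the fit, which should agree to about 50 nm or better. Since you imaged the beads last, also compare your first and last VLP fields to confirm that neither retains a directional offset. Avoid simply widening the matching distance, as that adds chance pairs. You can estimate that background by shifting one corrected channel a few microns and matching again.

If there are too few beads, use the peak of the green-to-red displacements in your VLP images to estimate the shift, and verify it against the beads. If alignment is good but the result remains well below Friday's, reimage a few fields sequentially on one camera before considering a full repeat.

Please send us the bead images so that we can check the camera alignment and alert other users. Next time, take a bead image before starting too, so that any offset can be fixed on the spot.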